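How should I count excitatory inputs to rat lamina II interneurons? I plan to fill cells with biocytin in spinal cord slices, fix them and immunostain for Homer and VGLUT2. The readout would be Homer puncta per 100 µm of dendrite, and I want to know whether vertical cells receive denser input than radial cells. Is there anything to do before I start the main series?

A punctum enters your count only when enough antibody binds Homer inside the receiving cell, so the total reflects both synapse number and how well that cell stains. In mouse lumbar superficial dorsal horn, many excitatory synapses on GRPR neurons stain very weakly despite undiminished Homer1 mRNA, while nearby synapses typically look brighter. That is established with one antibody and 4% formaldehyde. Whether it extends to your rat cells is unknown, so check each class first.

1. Stain fill-only sections for Homer and glutamatergic boutons, together with a filled population known to stain well.
2. Turn off the Homer channel and pick spines that face boutons. This matters most, because otherwise you will favour bright ones.
3. Turn Homer on and score those spines as clear, faint or blank.

Poor staining in both targets and controls means the protocol needs work. If faint or blank spines are commoner in a target class, change markers and validate the new one. If nearly all stain clearly throughout, go ahead with Homer.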